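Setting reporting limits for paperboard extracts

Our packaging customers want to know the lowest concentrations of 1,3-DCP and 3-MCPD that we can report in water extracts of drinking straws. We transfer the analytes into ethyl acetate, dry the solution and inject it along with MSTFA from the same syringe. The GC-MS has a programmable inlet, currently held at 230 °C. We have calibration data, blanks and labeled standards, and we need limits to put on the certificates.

Optimize the inlet before fixing any limit. MSTFA boils near 130 °C and probably escapes a 230 °C liner before it finishes reacting, so limits based on the present data may be needlessly high.

1. Hold the inlet at 100 °C to retain the reagent longer. Use 60 seconds splitless, 1.5 mL/min helium and a 60 °C oven. Load 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. Fit a deactivated retention gap and use propylene carbonate as a keeper to help focus the peaks.

2. Heat equal volumes of standard and MSTFA for 60 minutes at 70 °C to provide a fully converted reference. Do not pierce the septum meanwhile, because the products are volatile.

3. Calculate apparent yield as co-injection area over reference area, at equal injected amounts. Avoid isotope ratios here, because analyte and label lose signal together.

4. Make about four injections at each of several temperatures bracketing 100 °C, since excessive cooling weakens reaction, transfer and precision. Let the limiting analyte's yield and scatter decide. Expect to lose over half the possible signal even at the optimum.

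5. Try a 60 °C start, a 2 °C/s ramp to 250 °C and 120 seconds splitless. This allows reaction first and transfer afterward. It should recover most of the 1,3-DCP signal and around half for 3-MCPD. Adopt it if your yields confirm the gain.

6. Spike both labeled analogues into samples before extraction, and recalibrate under the chosen conditions. They compensate for incomplete conversion, although they cannot restore sensitivity.

7. Accept a reporting limit only when matrix spikes at that level show acceptable accuracy and precision. Follow high standards with blanks, because cool liners may accumulate keeper and residues.

If full conversion is required, use vials at about 70 °C for at least 45 minutes. Other laboratories have had mixed outcomes with cool inlets, so recheck after changing liners, reagents or analytes.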